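Seeing the nuclease MAD7 edit poorly in the yeast Komagataella, you might dismiss it as a bad enzyme. But replace its standard nuclear localisation signal with one from the yeast's Set7 protein, and editing usually improves greatly. Better delivery is a possible, untested explanation.

Or take isolated leaf cells kept in darkness. A protein meant for the chloroplast's internal membranes can stall in its fluid interior, probably because insertion needs a gradient generated by light. In both cases, an apparent property of the molecule may really reflect its transport.

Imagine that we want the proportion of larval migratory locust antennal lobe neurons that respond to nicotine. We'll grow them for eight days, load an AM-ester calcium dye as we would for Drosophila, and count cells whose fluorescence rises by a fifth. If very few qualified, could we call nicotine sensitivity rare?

We too would be judging activity without knowing where our tool is. The nuclease needs the nucleus, the leaf protein its membrane, and our dye the cytosol. Locust neurons in culture rapidly move several common AM dyes into organelles or out altogether. Real responders then fall below threshold, and we undercount.

We have no address tag to swap, so we change the dye. Use Cal-520 AM, which loads these neurons well, at 8 µM for 90 minutes at 30 °C. Look for a smooth, lasting glow. Then end each recording with 5 µM calcimycin, an ionophore that needs no receptor, and call a cell unresponsive to nicotine only if calcimycin lights it up strongly.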